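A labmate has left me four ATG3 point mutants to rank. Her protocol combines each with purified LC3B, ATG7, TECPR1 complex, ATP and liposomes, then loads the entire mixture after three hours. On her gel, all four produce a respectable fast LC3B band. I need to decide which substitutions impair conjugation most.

Even an inactive mutant leaves ATG7 free to AMPylate LC3B, and that soluble intermediate can masquerade as LC3B-II. Her gel could therefore flatter all four. I'll repeat the incubations, sediment the intact liposomes at 180,000 × g for 30 minutes, and run equal proportions of pellet and supernatant. I'll rank by the fast pellet band's share of LC3B summed over both lanes. My baseline will be the pellet from a tube with no ATG3, where AMPylation continues. An ATP-free blank would hide the trouble by preventing both modifications.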